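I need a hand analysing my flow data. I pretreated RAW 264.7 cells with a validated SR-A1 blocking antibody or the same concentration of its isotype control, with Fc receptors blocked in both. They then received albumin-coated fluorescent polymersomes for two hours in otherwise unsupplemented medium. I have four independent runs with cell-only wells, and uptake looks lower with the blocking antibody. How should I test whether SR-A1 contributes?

The first thing most people would try is a direct comparison of antibody with isotype, and that is right here.

Such a comparison becomes unreliable when the blocker is saturating fucoidan. In serum-free RAW 264.7 cultures, that polysaccharide can boost uptake of uncoated polymersomes, so its effect on coated ones must be judged against the boost. You used a specific antibody, and your isotype and Fc block cover its usual side effects. There is no fucoidan response to account for.

Gate on live single cells and subtract the appropriate cell-only median from each sample median. Average any technical replicates, then divide the antibody value by the isotype value within each run. Run a paired t test on the log values across the four runs, and report the geometric mean ratio with its confidence interval.

A ratio reliably below one supports a contribution from SR-A1. The remaining signal may reflect other routes, surface-bound particles or incomplete blocking. You can go ahead with the wells you already have.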